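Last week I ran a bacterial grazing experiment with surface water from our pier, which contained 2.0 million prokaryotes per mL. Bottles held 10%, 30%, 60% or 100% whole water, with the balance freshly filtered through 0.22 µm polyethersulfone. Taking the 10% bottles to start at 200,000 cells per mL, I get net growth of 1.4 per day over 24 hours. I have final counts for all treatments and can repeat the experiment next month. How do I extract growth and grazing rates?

Revise the starting abundances before fitting anything, because roughly a tenth of the pier's prokaryotes probably entered with the filtered water's volume still carrying them. For polyethersulfone, use a passage fraction f of 0.12 in N₀ = N × [D + (1 − D) × f], where N is 2.0 million and D is the whole-water fraction.

Your four treatments then begin at about 0.42, 0.77, 1.30 and 2.0 million cells per mL. Growth in the most dilute bottles becomes 1.4 − ln(2.08), or about 0.7 per day. Half the apparent rate came from uncounted starting cells.

Recompute ln(Nₜ/N₀)/t throughout and plot it against the original D, which still represents grazer abundance. Read growth from the intercept and grazing from the downward slope. Repeat with f = 0.09 and 0.15, and label the results provisional, since that range rests on limited coastal sampling.

Next month, count the filtrate and all bottles at time zero, including dim cells. Add a filtrate-only incubation, because the small cells that pass represent a different mix of taxa and may grow at a different rate.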